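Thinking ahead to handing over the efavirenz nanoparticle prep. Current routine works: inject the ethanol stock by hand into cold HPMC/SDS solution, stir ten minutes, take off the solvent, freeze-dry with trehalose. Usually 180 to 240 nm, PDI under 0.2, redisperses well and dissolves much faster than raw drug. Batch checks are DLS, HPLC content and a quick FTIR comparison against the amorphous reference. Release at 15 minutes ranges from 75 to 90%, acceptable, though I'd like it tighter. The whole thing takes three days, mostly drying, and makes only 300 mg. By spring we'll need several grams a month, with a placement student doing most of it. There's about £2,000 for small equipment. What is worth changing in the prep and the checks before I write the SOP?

I'd keep the formulation and change the mixing and batch size. Hand injection is the step most likely to vary with a new operator, so spend the money on a syringe pump, with a temperature probe and extra drying trays.

Start by matching your current injection time, then try half and double that rate. Fix the needle size, submerged tip position, vessel, stirring speed and temperature. Scale to about 1 g at the same concentrations and solvent ratio, since one such batch a week should meet demand. If size increases, pool several small precipitations. An impinging jet or T-mixer is the better option if you later need much more.

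For the SOP, I'd also make these changes:

- Set a maximum time from injection to freezing, because particles can ripen or crystallise while waiting, especially with ethanol present.
- Define the evaporation temperature, pressure and endpoint, as leftover ethanol can cause melting or collapse during drying.
- Keep the fill depth at or below 1 cm and check condenser capacity, so larger batches take about the same time.
- Store the powder sealed with desiccant, since moisture encourages crystallisation.

Keep DLS and HPLC, running DLS both before drying and after redispersion. For FTIR, compare the whole spectrum with both amorphous and crystalline references, since another polymorph may share a band position with amorphous drug. Even then, FTIR can miss modest crystallinity among all those excipients, so before calling the product amorphous, get PXRD on the first three larger batches, a stored sample and any slow batch. Check water and residual ethanol during scale-up too.

Before chasing the release range, run six replicates from one batch. If they span much of 75 to 90%, work on the test's sampling and the powder's uniformity first. Your particles can pass through 0.22 or 0.45 µm filters and count as dissolved, so try 0.02 µm after checking drug recovery.

Finally, have the student make one batch alongside you and two from the draft SOP alone. Their questions will show you what you've been doing without thinking.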